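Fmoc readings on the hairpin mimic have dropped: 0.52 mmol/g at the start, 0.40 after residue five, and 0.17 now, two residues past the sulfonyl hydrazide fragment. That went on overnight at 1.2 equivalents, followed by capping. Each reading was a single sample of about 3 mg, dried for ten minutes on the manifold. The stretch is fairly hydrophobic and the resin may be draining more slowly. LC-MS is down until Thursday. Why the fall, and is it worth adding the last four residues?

Most likely the fragment coupled incompletely and capping terminated the remaining chains. It is probably worth finishing, but repeat the reading first.

Loading per gram falls as the peptide adds weight, so 0.52 to 0.40 is about right for five protected residues. Depending on the fragment's mass, I'd now expect roughly 0.30 to 0.34, so 0.17 suggests that about half the chains are still growing. That is plausible with only 1.2 equivalents.

Aggregation comes next, since it fits the slow draining and can hinder both coupling and Fmoc removal. Retained solvent also lowers the reading, and ten minutes will not remove DMF. You can check both today.

1. Wash three 5 to 10 mg samples thoroughly with DCM, then ether, and dry under vacuum to constant weight. A result near 0.30 means the measurement was at fault.

2. Give those samples a second deprotection with fresh piperidine. Substantial further Fmoc release, especially with poor swelling, points to aggregation.

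3. Run a Kaiser test on beads that have not been deprotected, or chloranil if you coupled onto proline. A positive means the last residue needs recoupling, though a negative says nothing about capped chains.

4. If HPLC is available, cleave 5 mg with the Fmoc on and monitor at 214 and 301 nm. One main Fmoc-bearing peak alongside a large peak without Fmoc supports capped truncation. Save some for Thursday.

If the loading holds around 0.17 and one Fmoc species dominates, add the four residues, since the short capped peptide should separate readily. Double couple with four equivalents of amino acid and DIC/Oxyma in NMP, and wash beforehand with 0.4 M lithium chloride in DMF if swelling is poor. If there are several Fmoc peaks or the residues are precious, store the resin dry and cold, Fmoc on, until Thursday.

Also wait for the mass if your fragment was a tripeptide acid with an unprotected central azasulfurylglycine (NH-NH-SO2). These can break on activation and attach only their N-terminal residue, giving shortened chains that still grow and carry Fmoc. If confirmed, remake the block with Fmoc on the sulfonyl-bound hydrazide nitrogen and Alloc on the N-terminus.

For a remake, start near 0.2 mmol/g, use two equivalents of fragment, and test before capping, while you can still recouple.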